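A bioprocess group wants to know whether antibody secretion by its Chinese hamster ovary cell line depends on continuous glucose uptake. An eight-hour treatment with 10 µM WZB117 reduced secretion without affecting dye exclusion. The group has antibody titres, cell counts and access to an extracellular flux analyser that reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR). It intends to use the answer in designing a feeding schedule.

The necessary test follows from what generates each signal.

Acidification is the sum of a background and a glucose-driven component. Cells in glucose-free medium show the background, so the rise on adding glucose, ΔECAR, estimates glycolysis. The fraction that a drug removes is therefore:

I = 1 − ΔECAR(drug)/ΔECAR(vehicle).

Oxygen consumption continues without glucose because mitochondria can oxidise glutamine. While there is no glucose to import, a pure transport blocker should leave it alone. Dividing each well's post-drug OCR by its baseline cancels cell number, and dividing by the vehicle's ratio cancels drift and solvent effects. Retained respiration is thus:

R = (pre-glucose OCR/baseline OCR) for drug ÷ the same ratio for vehicle.

Secretion can draw on either pathway, so attributing its loss to glucose requires both I and R to be near 1. Dye exclusion establishes neither. In activated human CD4+ T cells, WZB117 can pull R down from 1 µM, while I reaches 1 only around 100 µM. That evidence is limited and labs disagree, so the hamster line needs its own curves.

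The equations dictate the order of work.

1. Measure baselines with glutamine and no glucose.
2. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and read for about 25 minutes to obtain R.
3. Add glucose to 1 g/L to obtain I. Compare matching time points, since glucose itself can lower OCR.
4. Add 2-deoxyglucose to 4.5 g/L to verify that the rise was glycolytic.
5. Keep only doses with high I whose R and viability lie within vehicle variation across cultures. Confirm them over eight hours in production medium.

There may be no such dose. In that case, regard the drug as inhibiting both pathways, and base the feeding schedule on glucose withdrawal and add-back.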